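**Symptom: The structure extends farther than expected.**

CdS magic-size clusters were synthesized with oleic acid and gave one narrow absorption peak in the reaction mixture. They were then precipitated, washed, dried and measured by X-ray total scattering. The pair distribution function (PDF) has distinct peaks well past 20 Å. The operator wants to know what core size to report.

A size fitted now would probably be too large. Purification can convert some oleate-capped clusters into ordinary quantum dots, and the earlier spectrum cannot reveal that.

**Diagnosis.** Redisperse some powder and look for new absorption at longer wavelengths.

**Remedy.** Start again, substituting phenylacetic acid for oleic acid in the cadmium precursor. Stop heating before dots nucleate, and incubate until absorption plateaus. On an aliquot, find the fewest washes that remove free ligand. Include an aprotic antisolvent among your options, because alcohols can favor the 311 nm isomer.

Dry rapidly under vacuum and measure soon, keeping temperature controlled throughout. Powder absorbing at 322 nm can become the 311 nm isomer at 15 °C and revert at 50 °C, so a refrigerator will not preserve both.

**Verification.** Support for this remedy is qualitative and varies between laboratories. Check that your peak stays in position and about 10 nm wide, without a new tail, after each wash, drying and scattering. Sharp PDF peaks should now end by 10–20 Å.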